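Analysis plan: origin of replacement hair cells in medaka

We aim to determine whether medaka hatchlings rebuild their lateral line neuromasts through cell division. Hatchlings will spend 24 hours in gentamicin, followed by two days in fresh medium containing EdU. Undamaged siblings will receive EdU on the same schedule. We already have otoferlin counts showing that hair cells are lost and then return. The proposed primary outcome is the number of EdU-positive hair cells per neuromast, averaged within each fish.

Reading equal labeling in both groups as regeneration without division could be wrong. Precursors may copy their DNA during the day of damage, leaving their daughters unmarked by later EdU. We will therefore amend the schedule, supplying EdU throughout the gentamicin exposure and chasing for 48 hours in plain medium. Controls will receive a matching pulse. Labeling will be interpreted alongside hair cells gained since washout. Because support for this timing is qualitative and comes from zebrafish, a medaka pilot will compare pulses during exposure, afterward and across both periods.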